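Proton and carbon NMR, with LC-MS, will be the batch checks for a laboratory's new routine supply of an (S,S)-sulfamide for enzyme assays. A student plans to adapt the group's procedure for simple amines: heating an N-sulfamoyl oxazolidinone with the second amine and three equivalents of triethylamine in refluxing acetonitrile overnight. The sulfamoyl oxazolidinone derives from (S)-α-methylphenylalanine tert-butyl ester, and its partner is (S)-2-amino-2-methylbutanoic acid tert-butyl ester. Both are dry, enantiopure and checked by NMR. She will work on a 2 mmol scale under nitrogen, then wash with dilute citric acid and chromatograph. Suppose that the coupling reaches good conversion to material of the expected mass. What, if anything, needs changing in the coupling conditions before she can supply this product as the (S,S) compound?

Your batch checks establish mass and connectivity, but they cannot distinguish enantiomers, and diastereomers with centres this far apart might have overlapping NMR signals and retention times. A clean data set would therefore not prove (S,S) by itself. The assignment has to rest on the starting materials and on whether the reaction can disturb either centre.

The obvious concern is epimerization during a night at reflux with triethylamine. For ordinary amino acid esters, that happens through removal of the α-hydrogen. Neither of your partners has one. One α-carbon carries nitrogen, ester, methyl and benzyl, and the other carries nitrogen, ester, methyl and ethyl, so neither can enolize.

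Could the coupling itself provide another route? Substitution takes place at sulfur, either directly or through loss of oxazolidinone to give an N-sulfonylamine that the second amine traps. Neither path breaks a bond to a stereocentre. Ionization of the carbon–nitrogen bond would require a cation next to an ester and departure of a poor leaving group, which is not credible in mildly basic acetonitrile at about 82°C. The sulfur has two equivalent oxygens and adds no stereocentre.

That leaves the possibility of a different compound passing as the product. These hindered amines could react slowly or attack the oxazolidinone ring instead, but the ring-opened adduct would be 87 mass units heavier. Amine exchange would give symmetrical sulfamides 62 units heavier or lighter, because the two amines differ. Cyclization onto an ester would lose tert-butanol, and ester cleavage would lose isobutene. Although such losses can also occur in the mass spectrometer, the tert-butyl integrals in the proton spectrum would distinguish a real chemical change. Your checks can therefore see the plausible side products, and good conversion to the expected mass answers the concern about reactivity. A brief wash with dilute citric acid is too mild to remove tert-butyl esters appreciably and offers no route to inversion.

With both partners enantiopure and no plausible way to scramble either centre, nothing in the coupling conditions needs changing. Run the reaction and purification as planned, and supply material that passes your NMR and LC-MS checks as the (S,S) sulfamide.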